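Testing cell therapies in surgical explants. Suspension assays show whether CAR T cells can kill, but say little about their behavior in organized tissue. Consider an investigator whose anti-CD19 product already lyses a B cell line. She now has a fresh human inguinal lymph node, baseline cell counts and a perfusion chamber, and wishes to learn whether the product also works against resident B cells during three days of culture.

She should embed the tissue in 0.5% agarose, using 300 µL at 40 °C for four 3 mm cubes, and perfuse once it sets. Conventional collagen sponges let lymphocytes escape and preserve viability less well. After one day, she adds the T cells to the circulating medium with the gel in place. Although pore size suggests exclusion, a few enter the tissue and deplete B cells within about two days, as judged against untransduced controls. Because supporting evidence is limited, she should first compare both mounts on matched pieces.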